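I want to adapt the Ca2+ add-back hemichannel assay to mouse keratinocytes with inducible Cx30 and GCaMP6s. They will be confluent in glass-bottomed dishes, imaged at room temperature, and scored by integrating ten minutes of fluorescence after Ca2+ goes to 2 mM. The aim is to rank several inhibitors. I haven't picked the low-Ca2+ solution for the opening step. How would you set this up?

People often fear that the indicator will escape through open hemichannels, but GCaMP6s is a protein and far too large.

Give more thought to the opening step, because it also conditions the cells that produce your readout. An integrated response includes whatever the cell adds to the original stimulus. Pushing a pretreatment to get the strongest stimulus can suppress that addition and leave you with less signal overall.

In Cx26-expressing keratinocytes, add-back produces a short spike and then a broad wave at 2–3 minutes, which supplies most of the area and may come from intracellular stores. The wave is present after 60 µM Ca2+ but can vanish after 20 µM. That evidence is from one line, so for your cells it is only a suspicion. If they behave similarly, a very low starting concentration would squeeze your inhibitors into a narrow range and make the ranking unreliable.

Pick the solution by the response it preserves, rather than by how widely it should open Cx30. Try, say, 20, 60 and 120 µM for 15 minutes, each with and without 100 µM flufenamic acid, using a fresh dish every time. Record a 20-second baseline, add back to 2 mM, and finish with about 0.4 µM ionomycin for normalisation. Inspect the traces before integrating. If a delayed wave appears, take the concentration that retains it and best separates blocked from unblocked dishes. If none appears at any concentration, choose on separation alone.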